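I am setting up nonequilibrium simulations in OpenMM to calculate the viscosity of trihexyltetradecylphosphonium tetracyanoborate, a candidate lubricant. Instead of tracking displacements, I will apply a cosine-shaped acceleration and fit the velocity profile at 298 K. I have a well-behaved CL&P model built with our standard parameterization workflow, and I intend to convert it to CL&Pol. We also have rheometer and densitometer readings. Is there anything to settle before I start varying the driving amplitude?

Settle the anion charges, because driven flow depends on the same forces as equilibrium diffusion. If your workflow used CHELPG, switching on polarization can cause tetracyanoborate to aggregate and depress diffusion by a factor of about four to seven. Viscosity would probably be inflated too, however well CL&P behaved, and extrapolating to zero amplitude would not repair it.

Run an atomic dipole moment corrected Hirshfeld (ADCH) analysis on the relaxed anion's wavefunction, for example with Multiwfn. Equalize symmetry-related charges and preserve the full −1 total. Write them into the force field before creating Drudes, then verify each core–Drude sum.

Next, limit Lennard-Jones well-depth scaling to cation–anion cross terms, using explicit pair parameters. Lowering per-atom well depths also weakens cation–cation and anion–anion attraction, which gives low density and excessive mobility.

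Start with an undriven run. Confirm that the density matches yours and that the anion–anion radial distribution function gains no extra short-range weight over CL&P. Check diffusion too, if measurements exist. The support for ADCH is slim and concerns density and diffusion, so test the resulting viscosity against your rheometer.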